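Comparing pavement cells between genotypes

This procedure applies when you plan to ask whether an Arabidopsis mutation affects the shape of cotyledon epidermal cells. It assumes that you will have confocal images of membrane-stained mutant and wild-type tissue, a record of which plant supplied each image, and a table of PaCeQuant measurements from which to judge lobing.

The customary analysis reads overlap in a PCA as normal shape, yet a mutant that is more lobed by hand measurement can overlap too. PaCeQuant also often reports smaller, less lobed cells than tracing does. Accept clear lobing losses, and handle apparent matches as follows.

1. Blind the images and trace every in-focus cell contacting a field diagonal, so that selection is independent of the software. Use 2–3 biological replicates, each with at least 60 cells from at least 7 plants per genotype.

2. Test area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) one at a time, because PCA tests none of them directly.

3. If the methods differ, trace every whole cell in several fields per genotype and match the automated outlines to them. Apply identical circularity tests and PCAs to distinguish measurement effects from analysis effects.

4. Where automated outlines are faulty, start by trying the diagonal sample for these three measures, retaining software lobe counts and widths for correctly drawn cells. Where they are sound, keep them and test features individually.

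5. Record "unchanged" only when the hand sample's confidence intervals, calculated across plants, exclude a difference worth caring about.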